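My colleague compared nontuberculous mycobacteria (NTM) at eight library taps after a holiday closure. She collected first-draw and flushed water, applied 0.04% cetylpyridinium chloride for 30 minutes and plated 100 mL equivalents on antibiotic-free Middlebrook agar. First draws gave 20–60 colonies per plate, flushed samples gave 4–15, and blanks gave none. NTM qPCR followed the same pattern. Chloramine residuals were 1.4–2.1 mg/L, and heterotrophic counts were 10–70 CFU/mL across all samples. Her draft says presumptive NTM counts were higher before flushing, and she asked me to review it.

Her reading is sound. Counts from this procedure become misleading when water carries so many other bacteria that those surviving the pretreatment take over the agar. That is a concern in stagnant samples with heterotrophic counts in the thousands per millilitre, where NTM may be a small minority of colonies. Each count then needs scaling by its own identified NTM share, however well it agrees with qPCR.

Here, no sample exceeded 70 heterotrophic CFU/mL, including the first draws. The closure did not produce the large competing population behind that failure. There is no validated cutoff, but these values sit comfortably in the range where most colonies can be expected to be NTM and adjustment usually changes little.

She should finish the analysis in the ordinary way:

1. Confirm that the blanks are clean and that the plates fall within 1–300 colonies. Both conditions are met.
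2. Divide each count by the original water volume plated, which is 0.1 L. This gives 200–600 CFU/L for first draws and 40–150 CFU/L after flushing.
3. Compare the two samples from each tap, and summarize the eight paired ratios with their median and range.
4. Note that plates with only a handful of colonies give imprecise estimates, so small differences among flushed taps deserve little weight.
5. Tabulate the heterotrophic counts, residuals and qPCR results beside the culture values. Keep qPCR in its own units, since it also detects dead cells.
6. Retain the word "presumptive" and the customary remark that pretreatment kills some NTM. Any routine colony confirmation can proceed on the laboratory's normal schedule.

I see no reason to resample, add a second medium or hold the draft for an expanded identification effort. Her conclusion that presumptive counts were higher before flushing can go forward as written.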